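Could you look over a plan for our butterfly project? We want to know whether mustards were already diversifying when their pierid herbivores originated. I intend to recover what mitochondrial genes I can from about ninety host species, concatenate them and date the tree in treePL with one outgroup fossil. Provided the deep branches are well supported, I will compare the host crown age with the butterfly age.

Good support won't settle which came first. In at least one plant family dated your way, reanalysing identical reads can move one genome's crown by around 15–20 million years, well beyond its bootstrap interval, while the backbone hardly changes.

Date the hosts three times, keeping samples with at least 15%, 50% and 80% of genes. Then compare ordinary and codon-aware alignments under one topology and identical dating settings. Finally, vary smoothing and fossil bounds on one tree. Publish the range, and say the hosts came first only if all of it predates the butterflies' interval.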